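Crystal violet is meant to tell you how much bacterial film is stuck to a vial. You stain, release the dye with ethanol, and read the colour. But treated films can cling to more dye, possibly because they are denser, and a true increase never reaches the instrument.

Now think of growing cells from an adrenal tumour, pheochromocytoma, in a drop of gel. You photograph the drop to count organoids, yet cells migrate and organoids form outside it. Both measurements leave behind a particular part of their target, and both read low.

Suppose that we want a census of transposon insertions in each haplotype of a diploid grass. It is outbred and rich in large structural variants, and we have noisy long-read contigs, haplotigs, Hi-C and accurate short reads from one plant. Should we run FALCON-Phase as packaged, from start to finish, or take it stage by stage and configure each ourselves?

Ask where this procedure draws its boundary. The aligned part of a haplotig is our drop of gel, and an insertion at its tip lies outside. Like the stubborn dye, that sequence is left behind for the very reason that it differs. We would undercount insertions unique to one haplotype.

So go stage by stage. The packaged run keeps only aligned spans, and can throw away tens of megabases. At placement, edit the script so that each placed haplotig extends from zero to its full length. After phasing, use Merqury to confirm that scarcely more heterozygous read k-mers are missing than before. Then take your census by aligning the unzip-style haplotigs to the phased primaries.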